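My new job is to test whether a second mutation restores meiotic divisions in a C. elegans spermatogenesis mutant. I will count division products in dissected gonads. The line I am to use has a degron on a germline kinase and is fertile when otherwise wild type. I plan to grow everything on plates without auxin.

I should count that degron as another mutation. In yeast, an uninduced tag drops Ndt80 about tenfold and rescues roughly half of spo13Δ cells while sparing normal meiosis, so fertility alone cannot clear it. Whether my kinase behaves similarly is unknown.

I will measure it in stage-matched tagged and untagged worms with an antibody to the kinase, and score both mutants with and without the degron. If tagging rescues the single mutant, the tag is a suppressor. If the untagged double recovers, I will credit the second mutation. If only the tagged double does, I will credit them jointly.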